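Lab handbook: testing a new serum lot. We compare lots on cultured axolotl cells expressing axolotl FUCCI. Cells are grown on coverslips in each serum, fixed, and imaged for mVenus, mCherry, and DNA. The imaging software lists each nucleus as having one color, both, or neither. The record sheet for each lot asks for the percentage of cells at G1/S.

1. Do not stage double-positive nuclei by color, because both probes appear at G1/S and again from G2/M through mitosis.
2. Supply EdU until fixation, for longer than G2 plus M, so cells nearing division carry label. Fix before labeled daughters reach G1/S.
3. Set mitoses aside. Count unlabeled double-positives as G1/S, since they have yet to replicate, and labeled ones as G2/M.
4. Record unlabeled double-positives as a percentage of all nuclei.
5. Film a complete cycle in your cells to verify both windows, because other labs report mixed results.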